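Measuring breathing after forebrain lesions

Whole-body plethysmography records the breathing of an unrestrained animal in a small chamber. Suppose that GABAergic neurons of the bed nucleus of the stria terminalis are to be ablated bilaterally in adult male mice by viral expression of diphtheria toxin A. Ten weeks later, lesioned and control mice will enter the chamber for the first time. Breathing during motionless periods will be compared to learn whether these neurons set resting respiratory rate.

Before interpreting any breathing trace, film both groups through a transfer to a new cage and look for seizures. This ablation leaves virtually every male epileptic within two months and kills over a third within four. The seizures depend on posterior basolateral amygdala glutamatergic neurons, which may be released from feedback inhibition or may relay seizures arising elsewhere. Attacks occur particularly in unfamiliar places, so selecting motionless periods risks selecting seizures and their aftermath.

Grade the films blind on the modified Racine scale, from facial movements (1), through head nodding (2), unilateral forelimb clonus (3), bilateral clonus with rearing (4) and falling (5), to death (6). Investigate unexplained deaths.

Where seizure signs or unexplained immobility appear, begin with synchronized video and EEG during plethysmography, including chamber entry, in a subset of each group. Compare breathing with and without seizures and recovery periods. Epilepsy might influence even the intervals between attacks, so if these mice seize, describe any respiratory change as following an ablation that also causes epilepsy.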